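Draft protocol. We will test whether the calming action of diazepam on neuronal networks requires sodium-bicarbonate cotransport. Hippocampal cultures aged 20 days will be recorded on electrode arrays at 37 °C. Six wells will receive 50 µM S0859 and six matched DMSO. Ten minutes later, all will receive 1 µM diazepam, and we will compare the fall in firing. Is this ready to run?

Comments. The design treats whatever disappears under an inhibitor as the work of its target. If the inhibitor also interferes with another route to the outcome, that route's contribution is added to the total. Honey researchers meet this with catalase, which destroys peroxide but also blunts the antibacterial compound methylglyoxal, making peroxide seem more important than it is.

Diazepam works by enhancing GABA-A currents. Should the pretreatment remove those, diazepam would have nothing to enhance, and you would declare transport essential even if it were irrelevant.

In mature cultures, 50 µM S0859 can indeed eliminate postsynaptic GABA-A responses within minutes, while leaving glutamatergic transmission running. DMSO wells can't control for that, so revise before starting.

1. Make transporter knockdown the main comparison, and verify it by measuring pH recovery.
2. Measure GABA-A conductance in knockdown, control and S0859-treated neurons, using focal 30 µM isoguvacine in tetrodotoxin.
3. If S0859 lowers conductance, test diazepam in wells with an equivalent gabazine block.
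4. Conclude that diazepam needs cotransport only if its effect weakens under a manipulation that preserves GABA-A conductance.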